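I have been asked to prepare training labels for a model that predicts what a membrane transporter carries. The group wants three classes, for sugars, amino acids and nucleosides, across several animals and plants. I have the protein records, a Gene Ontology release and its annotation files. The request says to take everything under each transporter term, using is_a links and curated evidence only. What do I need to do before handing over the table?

Each label will rest on two claims: the protein belongs to its term, and that term belongs under my root. Evidence codes cover only the first. The 2025-03-16 release puts glutamate-gated ion channels (GO:0004970) under amino acid transmembrane transporter activity (GO:0015171), although glutamate only opens them and inorganic ions pass through. A perfectly curated receptor would therefore get a false label. Most of my effort should go into reading terms.

1. I will list each root and its is_a descendants, with definitions and directly annotated proteins.
2. For every term that supplies a protein, I will ask whether its definition means that the substrate crosses the membrane. Binding or gating does not count. Where the answer is no, I will trace the path to the root to find the bad link.
3. My allowed terms will be the root and its descendants, minus each misplaced term and its descendants. Links change, so I need to see where GO:0004970 sits in my own copy.
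4. I will match direct annotations to those terms, since an already propagated table may contain the mistake. A protein with separate, valid support stays in.
5. I will tabulate each class by family, domain and other functions, investigate surprises, and confirm that the receptors have left while familiar transporters remain.

As a backup, I can standardize each feature representation, keep the principal components explaining 95% of the variance, run an Isolation Forest, and inspect proteins flagged in at least half of the representations. Unusual true transporters can be flagged, though, and a large misplaced family can hide as its own cluster. Any removal on statistical grounds belongs inside training folds.

I don't know how common bad links are, so the other two classes may need no cuts. Model scores may barely move either way, and I will judge the labels by what the proteins do.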